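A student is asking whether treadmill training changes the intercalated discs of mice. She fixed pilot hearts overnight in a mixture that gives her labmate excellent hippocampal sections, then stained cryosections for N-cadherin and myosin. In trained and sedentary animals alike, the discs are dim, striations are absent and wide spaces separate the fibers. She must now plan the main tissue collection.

**What should she check first?**

She should read the fixative's ingredients. Brain glyoxal recipes contain acetic acid, which weakens cardiac disc staining. The 9% glyoxal/8% acid version also erases striations and shrinks fibers.

**Would less acid solve it?**

Probably not, since even 0.8% can cost most of the N-cadherin contrast.

**What should she use next?**

She should perfuse and fix overnight at 4°C with 3% glyoxal in PBS alone (7.5 mL of 40% stock per 100 mL). Supporting data are sparse, so she should verify it against brief and overnight paraformaldehyde.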